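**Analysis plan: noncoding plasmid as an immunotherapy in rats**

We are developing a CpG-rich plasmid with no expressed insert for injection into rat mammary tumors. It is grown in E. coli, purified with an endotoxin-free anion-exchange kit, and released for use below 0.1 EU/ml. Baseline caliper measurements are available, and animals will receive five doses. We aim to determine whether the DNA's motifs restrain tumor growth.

Most investigators would compare plasmid with saline and credit any delay to CpG. However, a co-purified immunostimulant that escapes endotoxin testing could produce the same curves. Evidence for this is sparse and comes from mice, so we will test it directly.

Half of one batch will undergo three Triton X-114 extractions, starting at 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2. Each round will use 0.03 volumes of TE-equilibrated detergent, vortexing, 15 minutes on ice, ten minutes at 37°C, and a two-minute, room-temperature spin at 400 × g. The final upper phase will be isopropanol-precipitated, washed, and redissolved.

Rats will be randomized to PBS, unextracted plasmid, or extracted plasmid, with dose and supercoiled fraction matched. A mixed model will compare log tumor volumes over time. Survival will be secondary because it can miss a modest delay.

Activity lost on extraction will be attributed to probable contamination, since the sequence is unchanged. Only activity that remains will justify testing a CpG-depleted counterpart, extracted identically.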